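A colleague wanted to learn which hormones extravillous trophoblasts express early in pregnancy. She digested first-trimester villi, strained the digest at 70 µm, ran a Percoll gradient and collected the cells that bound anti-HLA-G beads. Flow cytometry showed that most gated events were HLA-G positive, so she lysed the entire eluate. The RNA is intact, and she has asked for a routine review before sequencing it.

This RNA cannot settle her question, because nobody looked at what was lysed. Digestion sheds multinucleated pieces of syncytiotrophoblast that stain weakly for HLA-G and follow the target cells through straining, Percoll and selection. A cytometer may exclude these pieces or score them as positive, yet all of them enter the lysate, bringing abundant hormone transcripts.

Their RNA share is pr/(pr + 1 − p), where p is their fraction of objects and r is their RNA content relative to one cell. If r were 10, just 2% contamination would contribute about 17%.

She should prepare fresh cells and examine an aliquot of eluate microscopically with Hoechst, looking for large bodies whose nuclei share one cytoplasm. She should then spread the suspension in a dish, pipette those bodies away from the small mononucleated cells and recount before lysing. Their abundance is poorly documented, so her own counts must guide her. Finally, CGB-family expression in the cleaned cells should fall far below that in the removed pieces.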